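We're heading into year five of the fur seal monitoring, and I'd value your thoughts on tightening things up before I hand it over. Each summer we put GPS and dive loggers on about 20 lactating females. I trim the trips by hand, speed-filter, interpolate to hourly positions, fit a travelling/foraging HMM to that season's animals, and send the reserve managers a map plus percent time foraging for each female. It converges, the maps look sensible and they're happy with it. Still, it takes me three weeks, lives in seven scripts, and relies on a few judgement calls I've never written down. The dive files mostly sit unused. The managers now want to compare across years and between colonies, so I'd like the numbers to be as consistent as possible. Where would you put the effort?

I'd put most effort into one model for all years and colonies. Refitting each season lets the definition of foraging shift, so differences may reflect the model as much as the seals. I'd work in this order.

1. Turn your judgement calls into written rules. For example, a trip might mean over six hours at sea and beyond 1 km from the colony. Tune these against your hand-trimmed trips, fix the speed threshold (around 3 m/s), and log exceptions in a file.
2. Split tracks at gaps over three or four hours, because long interpolated lines look like travelling.
3. Fit the pooled HMM to years one to four, and compare it with one containing focused search, broad search and travelling. Two states can count broad searching as travel, so females that search more widely seem to forage less. Keep the third if mapped tracks show it confines travelling to fast, directed movement (BIC tends to favour extra states). Check whether year and colony differences survive.
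4. Use the dives to validate it once. Summarise them with diveMove and check that each search state contains more diving, since surface resting or slow travel can look similar. If agreement is poor, add hourly dive counts and a resting state before freezing the model.
5. Save the parameters and decode each new season with them. Check fit by year and colony, and reissue earlier figures with a note explaining the changes.
6. Run everything from one script and settings file, with package versions locked by renv.

Give managers colony means by year (focused, broad and total search, if you keep both) with intervals, treating females as the replicates, plus trip duration and range, which don't depend on the HMM. Before leaving, have your successor rerun an old season unaided to expose anything still undocumented.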